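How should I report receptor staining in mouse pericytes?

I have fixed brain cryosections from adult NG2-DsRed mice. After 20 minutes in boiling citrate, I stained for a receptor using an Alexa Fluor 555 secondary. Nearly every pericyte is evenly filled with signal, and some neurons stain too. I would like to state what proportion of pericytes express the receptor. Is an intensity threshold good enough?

No threshold can separate your antibody from DsRed in those images. The two overlap spectrally, and you cannot count on boiling to remove the reporter. All of the pericyte signal might be DsRed. Even filling does not settle it, since a cytosolic reporter and a cytoplasmic target look alike. Staining in reporter-negative neurons may be real if the antibody is specific.

The evidence I know for DsRed surviving is qualitative and comes from larval zebrafish retina, and experience elsewhere is mixed. Adult mouse brain needs its own test:

1. Image an unstained NG2-DsRed section at your 555 exposure.
2. Give it your exact retrieval and image it again.
3. Compare it with an identically treated non-transgenic littermate to judge autofluorescence.

Unless the reporter falls to background, leave that channel to DsRed and stain fresh sections with a far-red secondary. Set your threshold using no-primary sections from NG2-DsRed mice, then count the pericytes that exceed it in far-red. Until then, the proportion expressing the receptor is unknown.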